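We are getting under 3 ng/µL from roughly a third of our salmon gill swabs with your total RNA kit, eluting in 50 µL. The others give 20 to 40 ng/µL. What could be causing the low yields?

The likeliest cause is variation in how much tissue the swabs collect, since your other yields show the kit can work well. Gill swabs can pick up mostly water and mucus. Rotate each against the filaments for a consistent five to ten seconds, then put it immediately into lysis buffer or stabiliser to prevent degradation.

Next, mucus may be hindering lysis or clogging columns. Vortex thoroughly, squeeze out the swab and clear the lysate before adding ethanol, using more lysis buffer if it is stringy. If you store swabs in RNAlater, cells may also be left behind in the liquid, so pellet and extract those too.

Check whether the failures group by sampler, collection day or extraction batch, then spike control RNA into the next set of lysates. Good recovery with low total yield points to collection or storage, while poor recovery points to extraction.

For the next attempt, elute in 30 µL if the column's stated minimum allows, wait two minutes and pass the eluate through again. Persistently slimy samples may do better with TRIzol followed by column cleanup.

Don't discard the low samples yet. NanoDrop readings are unreliable at 3 ng/µL, so check them by fluorometry or a salmon reference transcript such as EF1α. They may still be adequate for RT-qPCR.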